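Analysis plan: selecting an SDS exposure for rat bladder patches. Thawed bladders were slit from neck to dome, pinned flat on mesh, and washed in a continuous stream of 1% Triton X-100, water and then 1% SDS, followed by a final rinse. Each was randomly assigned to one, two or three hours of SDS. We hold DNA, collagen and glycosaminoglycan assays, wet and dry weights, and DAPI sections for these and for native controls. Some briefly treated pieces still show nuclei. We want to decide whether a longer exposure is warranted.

Leftover nuclei can signal poor drainage when detergent is pumped into an intact bladder and has to leave through the urethra. The organ then fills, clears poorly and loses matrix, and the remedy is to remove the apex before changing the schedule. These bladders were laid flat before washing and had no cavity to fill. We will therefore analyze exposure time in the ordinary way.

1. We will treat each bladder as one experimental unit and average its technical replicates.
2. We will calculate water fraction as (wet weight − dry weight) / wet weight. Each assay value per wet milligram will be divided by (1 − water fraction) to put it on a dry basis.
3. An observer unaware of treatment will score nuclear material and measure wall thickness at matching locations in every specimen.
4. We will plot each outcome against SDS time, showing individual bladders, and report differences between exposures and from native controls with confidence intervals.
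5. We will select the briefest exposure that leaves no visible nuclear material, provided that collagen, glycosaminoglycans and thickness stay near native levels. If nuclei persist at one hour and disappear later, we will conclude that one hour was insufficient. If no exposure qualifies, we will report that and revise the schedule.
6. We will judge DNA at the selected exposure against the customary limit of 50 ng per milligram of dry tissue. If it exceeds that limit, we will evaluate a nuclease treatment and repeat the assays.
7. We will confirm the chosen schedule on a fresh batch and screen an extract for cytotoxicity before any cells are seeded.

The apparatus needs no change. The selected time will apply to flat rat bladder tissue under these washing conditions, and other arrangements will need their own checks.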